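In budding yeast, a control plasmid that needs no repair can still fail to transform the mutant being tested. Chromosome fragmentation assays measure break-induced replication (BIR) by dividing transformants from a linearized vector by transformants from a circular plasmid. The natural control is an uncut vector with a replication origin added, which still carries the telomere seed, a short stretch of telomeric repeats. Such a circle can give no transformants in pif1-m2 cells, which have reduced nuclear Pif1 helicase. It is a usable control in wild type and in pol32 mutants, and the ordinary plasmid pRS416 does transform pif1-m2. A control that fails in one strain leaves BIR efficiency undefined, and one that is merely depressed inflates it, which could hide a defect.

The likely reason is the seed, since Pif1 acts at telomeres, but another feature of the plasmid could be responsible. The linearized vector carries the same seed and still gives measurable BIR in pif1-m2. Whether the seed partly lowers that yield isn't established, and a seed-free control would not correct for it.

A workable approach is to normalize to pRS416, a seed-free centromeric plasmid with the same URA3 marker as the vector. Transform competent cells in parallel with equal amounts of the control or the linearized vector; 100 ng works. Make the switch for wild type as well as for the mutant. Wild-type BIR efficiency comes out differently with the two controls, probably because pRS416 transforms more efficiently. Any control that transforms better lowers every ratio, so comparing a mutant on the new control with existing wild-type values on the old one could create or exaggerate a defect. Measure wild type again, and do not pool or directly compare values normalized to different plasmids.

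The evidence covers one vector and one allele in the S288C background, and whether the failure extends to other seeds, PIF1 alleles, telomere mutants or backgrounds isn't established. Before relying on a seed-bearing circle in such a case, transform wild-type and mutant cells with equal amounts of each circle separately, and compare the ratio of seed-bearing to seed-free colonies between strains. A much lower ratio in the mutant means that your usual control is at a disadvantage in that genotype.

Keep the usual circle for comparisons where it already works, such as wild type against pol32. For any comparison that includes pif1-m2, plan from the start to use pRS416 in every strain, with a wild-type series of its own.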